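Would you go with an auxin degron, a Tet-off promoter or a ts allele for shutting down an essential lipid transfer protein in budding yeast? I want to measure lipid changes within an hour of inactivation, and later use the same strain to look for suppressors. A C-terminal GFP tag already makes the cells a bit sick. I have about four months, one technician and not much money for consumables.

I'd use an N-terminal auxin degron, since the C terminus tolerates tags poorly. Try mini-AID at the native promoter with OsTIR1(F74G) and about 1 µM 5-Ph-IAA, which is cheap per experiment and leaks little. Confirm normal untreated growth and depletion within 30 minutes by western, and include a treated, untagged lipid control.

Many suppressors will simply break the degron system, so use two TIR1 copies and discard hits that no longer degrade the protein.

If the N terminus carries a targeting signal, or tagging hasn't worked within a month, use a ts allele, with a shifted wild type to control for heat-induced lipid changes. Test candidates at 35°C as well as 37°C, since an occasional lipid-binding mutant recovers at the higher temperature, possibly through those same changes. If a good one already exists, request it now, as it also suits suppressor selection. Tet-off takes too many hours for your window.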